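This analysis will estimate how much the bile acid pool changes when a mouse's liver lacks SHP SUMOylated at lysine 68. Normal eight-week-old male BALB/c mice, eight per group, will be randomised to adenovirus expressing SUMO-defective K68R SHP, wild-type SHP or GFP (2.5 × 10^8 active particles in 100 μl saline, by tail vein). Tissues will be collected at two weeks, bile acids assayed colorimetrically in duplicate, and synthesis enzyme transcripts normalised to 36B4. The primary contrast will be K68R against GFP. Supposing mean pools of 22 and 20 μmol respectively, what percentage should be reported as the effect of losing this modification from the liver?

The arithmetic gives (22 − 20)/20, or 10%, but its meaning depends on what the hepatocyte experiences. In a normal BALB/c mouse, the cell makes its own SHP before the virus arrives and continues afterwards. Whenever bile acids return after feeding, that SHP can still be SUMOylated at lysine 68 and repress bile acid synthesis. At two weeks, transduced cells contain mutant protein on top of native protein, while untransduced cells retain native protein alone.

For this to represent loss of the modification, K68R would have to suppress native SHP almost completely. Some competition for partners is possible, but nothing here establishes such strong dominance. Residual mutant activity could even add repression. The wild-type virus does not solve the problem, because that comparison contrasts two added proteins in livers that still have their own.

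No percentage for losing the modification can therefore be obtained from this design. The 10% increase can be reported only as the effect of expressing K68R, relative to GFP, with endogenous SHP present. True loss could well have a larger effect. Estimating it requires comparing K68R with wild-type SHP at matched, near-physiological expression in SHP-deficient livers, or using a liver-specific K68R knock-in.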